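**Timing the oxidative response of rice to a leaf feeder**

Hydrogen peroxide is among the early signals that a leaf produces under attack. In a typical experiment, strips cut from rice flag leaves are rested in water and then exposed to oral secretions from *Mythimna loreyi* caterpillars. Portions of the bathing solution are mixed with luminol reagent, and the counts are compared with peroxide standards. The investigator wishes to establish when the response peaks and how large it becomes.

The secretions must first be dialyzed. In crude form they both provoke the burst and darken the reaction that reports it, so even a 500-fold dilution can yield a flat curve. Greater dilution costs stimulating activity, and heat treatment offers little prospect of removing what is probably a small inhibitor.

Place clarified, unheated secretions in a 3.5 kDa membrane against cold water, conveniently overnight with several changes. Use the bag's contents at 1:100, corrected for swelling. Record a baseline and readings near one, three and five hours beside water controls. The resulting curve describes the response to large elicitors only.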